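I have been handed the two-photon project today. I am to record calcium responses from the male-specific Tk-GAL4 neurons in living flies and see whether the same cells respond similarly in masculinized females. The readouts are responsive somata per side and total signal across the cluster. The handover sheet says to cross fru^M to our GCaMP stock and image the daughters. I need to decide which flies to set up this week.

Those daughters would be fru^M/+, so their cluster would be incompletely specified, and I could mistake missing neurons for unresponsive ones. I need fru^M/fru^4-40 females, which get the full male set. Having one FruM-producing copy apiece does not make the two genotypes equivalent. My first job is therefore to get the deficiency into the GCaMP stock, by recombination if the insertion is on the third chromosome. Any heterozygotes I image will stay in their own group. I will also avoid restricting expression with fru^FLP, since that hypomorph would become my second allele.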